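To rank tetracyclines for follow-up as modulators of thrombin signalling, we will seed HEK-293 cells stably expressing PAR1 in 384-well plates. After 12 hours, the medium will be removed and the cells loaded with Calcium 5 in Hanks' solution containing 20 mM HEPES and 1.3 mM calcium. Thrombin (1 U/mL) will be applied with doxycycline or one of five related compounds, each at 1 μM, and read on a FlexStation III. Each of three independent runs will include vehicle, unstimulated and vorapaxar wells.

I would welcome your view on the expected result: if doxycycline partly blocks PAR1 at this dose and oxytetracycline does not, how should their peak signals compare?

Your peak signal reports mainly calcium released from intracellular stores after thrombin cleaves PAR1, so it is worth asking whether a tetracycline could lower it without touching the receptor. These compounds do chelate calcium, but 1 μM drug can bind only around 1–2 μM of the 1,300 μM in your buffer, roughly 0.1%. You would need hundreds of times more to deplete it meaningfully. Drug entering the cells during the brief read is also unlikely to compete with the dye and the cells' own calcium buffers. Oxytetracycline chelates too, which makes this an even poorer explanation for a difference between them.

The more relevant consideration is how much of a partial block will show in the peak. Thrombin at 1 U/mL is roughly 10 nM, a strong stimulus for cells overexpressing PAR1, and spare receptors can make the fall in calcium smaller than the fraction of receptors blocked. Simultaneous addition also favours compounds that bind quickly. These effects could compress the difference, particularly for a weak blocker, but they would not reverse it. Vorapaxar binds slowly, so preincubate those wells to get a reliable floor.

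On your premise, doxycycline should give a lower baseline-corrected peak than oxytetracycline. Oxytetracycline should sit near thrombin plus vehicle, while doxycycline should fall between that level and the vorapaxar or unstimulated wells, possibly with a slower rise. Expressing each response as a percentage of the vehicle-to-vorapaxar window within each run gives a reasonable ranking for follow-up, although that percentage is not receptor occupancy. If the separation is small, repeating with thrombin near its EC50 to EC80 should widen it.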